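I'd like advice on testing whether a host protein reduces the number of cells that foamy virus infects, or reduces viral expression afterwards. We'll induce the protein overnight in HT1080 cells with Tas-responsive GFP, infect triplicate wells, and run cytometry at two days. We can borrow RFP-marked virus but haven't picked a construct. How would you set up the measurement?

You are separating an early event from a later one. If seeing the first depends on completing the second, anything stuck between them appears never to have started. Immunologists meet this when they screen T cells by multiplication and discard some that kill tumours, possibly because dividing takes extra stimulation.

Tas-linked RFP has that weakness, since it reveals only cells already making Tas. An inhibitor of expression lowers the red titer while the remaining red cells stay green, and you could mistake that for blocked infection.

Borrow a virus with constitutive, RSV-driven RFP. Even uninhibited, only about 10% of its red cells turn green by two days, and internal promoter inhibition should show mainly as a fall in that share. Report both share and RFP titer. Pilot each condition: at 1% red, 400 double positives takes 400,000 cells, or four million if the share drops to 1%. If the titer also falls, check integration by counting drug-resistant colonies from a single-cycle vector with a constitutive resistance gene, including an integrase inhibitor control.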